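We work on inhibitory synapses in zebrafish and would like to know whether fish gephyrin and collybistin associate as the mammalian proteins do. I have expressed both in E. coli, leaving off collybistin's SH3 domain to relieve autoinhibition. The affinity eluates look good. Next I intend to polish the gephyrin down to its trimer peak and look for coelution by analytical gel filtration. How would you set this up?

Change the polishing step so that you also collect any higher oligomers, around 1.2 MDa. Even mammalian trimers fail to carry SH3-free collybistin through a column in plain buffer, so your plan could suggest a species difference that does not exist.

Prepare four mixtures with collybistin: trimers and higher oligomers, each with and without brain lipid. Make the lipid stock from dried Folch fraction I in buffer containing 1% dodecyl maltoside (DDM). Bring proteins and lipid to roughly 17 µM apiece, allow 30 minutes on ice, and spin. Use Superose 6 with reducing Tris at pH 7.5 and 150 mM NaCl, supplemented with 0.01% DDM for lipid runs.

Compare void peak heights and how much of each protein moves there on gels. Inject each protein singly with micelles too, as these alter collybistin's elution.

If the behavior is conserved, oligomers or lipid will each give a void complex, and the combination will give most. I cannot promise that for fish proteins, so run a mammalian pair alongside before interpreting a negative.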